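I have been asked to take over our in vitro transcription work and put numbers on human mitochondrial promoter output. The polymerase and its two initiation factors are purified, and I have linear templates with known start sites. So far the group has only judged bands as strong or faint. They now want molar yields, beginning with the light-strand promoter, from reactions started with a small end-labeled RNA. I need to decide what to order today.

The oligo matters most. This transcript begins with the same base three times, and my instinct is to avoid a homopolymer by using a dinucleotide or ending on the first different base. Both instincts are wrong here. The dinucleotide is the one that slips, and it can also pick up +4 early and get stuck. The supposedly anchored +2 to +4 trimer is a weak primer. I will order the +1 to +3 trimer and phosphorylate its 5′ end with label.

I have no firm figure for what the others would cost in yield, and longer primers are unvalidated. I will check mine with the repeated nucleotide for laddering, with the +4 nucleotide for one clean addition, and with all four for proper run-off.

I will start with 100 nM template and 1 µM each of POLRMT and TFB2M, take primer up to a plateau, and titrate TFAM to its peak. Samples must come from the linear phase. With free primer still on the gel, the run-off fraction of each lane times total primer concentration gives me the molarity of primed transcripts.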